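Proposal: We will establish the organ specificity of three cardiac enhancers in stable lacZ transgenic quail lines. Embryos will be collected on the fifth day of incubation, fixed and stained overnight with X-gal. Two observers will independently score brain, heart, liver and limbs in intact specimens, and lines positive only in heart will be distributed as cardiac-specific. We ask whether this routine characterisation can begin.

Review: Your specificity claim depends on seeing no dye in a naturally coloured organ that adjoins a stained one. In that arrangement, real signal can blend into either its background or its neighbour, and two observers will share the error. Here, a line active in heart and liver could be distributed as cardiac-specific.

Such misses occur in E11.5 mouse whole mounts, probably owing to the liver's colour and its position under the heart. I can only suspect the same in quail, so please add sections from all three lines, including clear-looking embryos. Embed through ethanol and paraffin:alcohol mixtures, because xylene can dissolve the X-gal deposit. Cut at 5 µm through both organs, check that the heart stain survived, and compare the liver with nontransgenic tissue without counterstain. Withhold the cardiac-specific label until those sections have been read.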